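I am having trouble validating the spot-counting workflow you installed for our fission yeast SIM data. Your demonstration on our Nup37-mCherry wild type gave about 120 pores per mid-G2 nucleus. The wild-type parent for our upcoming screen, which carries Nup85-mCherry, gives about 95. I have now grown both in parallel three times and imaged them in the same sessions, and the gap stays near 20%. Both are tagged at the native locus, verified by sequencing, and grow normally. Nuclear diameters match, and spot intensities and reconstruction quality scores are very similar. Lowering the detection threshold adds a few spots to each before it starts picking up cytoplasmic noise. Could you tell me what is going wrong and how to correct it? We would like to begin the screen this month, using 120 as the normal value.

I don't think anything is going wrong with the workflow. The thing to change is the reference value: 120 applies to the Nup37-mCherry strain, and about 95 is the normal value for your Nup85-mCherry parent. Different tagged nucleoporins can give counts this far apart, even within the same subcomplex. SIM merges neighboring pores, so a small effect of the tag or strain background on pore spacing or number can change the count without affecting growth. Your data don't distinguish these explanations, but the screen doesn't depend on doing so.

You have already made the checks that matter. The gap reproduces in parallel cultures, nuclear size and image quality match, and lowering the threshold reveals no hidden population of dim pores. Keep the original threshold, since forcing the count toward 120 would only add noise. Using 120 as normal would also make every unaffected strain look about 20% deficient.

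For the screen, fix the acquisition and analysis settings, include the Nup85-mCherry parent in every session, and express each mutant relative to that day's parent. Around 50 to 100 mid-G2 nuclei per strain, selected consistently, is a reasonable start. Use the variation among your three parent replicates to set a provisional hit cutoff, such as three standard deviations of the replicate means, and refine it as controls accumulate. Record density per unit surface area and spot intensity too. Density accounts for altered nuclear size, while fewer but brighter spots suggest clustering.

Retest hits from independent cultures, then confirm the best with a second marker such as Nup37-mCherry, against its own wild type. That will catch mutations that interact with the Nup85 tag itself. You can start this month as planned.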